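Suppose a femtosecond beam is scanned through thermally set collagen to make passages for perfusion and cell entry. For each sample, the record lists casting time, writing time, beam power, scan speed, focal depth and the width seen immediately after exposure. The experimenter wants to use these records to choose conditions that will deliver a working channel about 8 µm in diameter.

The natural first move is to plot width against dose, which is proportional to power divided by speed, and read off the setting for 8 µm. Consider, however, what produces that width.

Above the cavitation threshold, a bubble forces the collagen outward. The immediate image therefore records a gas-supported diameter, B. The useful diameter is what remains afterwards, so we can write D = R × B, where R is simply the fraction retained.

Dose and depth influence B, but R depends on whether the gel can support itself. In just-set collagen the cavity closes, making R nearly zero however promising B appears. After about a day, 4 mg/ml rat-tail collagen can retain a cell-sized lumen.

The procedure follows from this. First secure R by ageing the hydrated gel for about 24 hours. Then calibrate dose at each depth against D, measured by confocal reflectance after degassing, which may need two hours. Since width cannot prove continuity, also perfuse 0.5 µm beads.

The dependence on age is known only qualitatively. For shorter waits or other gels, hold exposure constant, vary age and accept the earliest reliably perfusable condition.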